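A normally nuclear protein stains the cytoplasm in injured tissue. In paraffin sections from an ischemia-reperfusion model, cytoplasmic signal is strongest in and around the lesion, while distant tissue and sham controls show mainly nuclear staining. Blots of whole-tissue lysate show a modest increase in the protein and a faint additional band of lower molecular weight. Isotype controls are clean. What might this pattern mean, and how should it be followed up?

The likeliest explanation is injury-induced relocalization, possibly involving cleavage. I would consider these causes:

1. Stressed cells may export the protein or fail to import it. Look for nuclear depletion in viable border cells early after reperfusion.
2. Calpains or caspases may remove its nuclear localization signal, explaining the smaller band. Blot fresh nuclear and cytoplasmic fractions with antibodies against both ends, using protease inhibitors. A cytoplasmic fragment seen by only one supports cleavage, although an isoform remains possible.
3. Dying cells may leak the protein or bind antibody nonspecifically. Compare with TUNEL and adjacent H&E sections, and score the necrotic core separately. Also stain a similarly sized soluble nuclear protein, ideally a paralog (histones and lamins can remain in leaky nuclei). If both move, the shift is not specific to your protein, although that alone does not prove leakage.
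4. Infiltrating leukocytes may express it, raising total levels. Co-stain for CD45 and a resident cell marker.

Start with those co-stains and a second antibody against a different epitope, since clean isotypes do not establish specificity. Knockout tissue is better still. Also run a secondary-only blot, because IgG entering injured tissue can give bands near 25 and 50 kDa.

Then sample core, border and remote tissue at roughly 1, 6 and 24 hours with matched fixation. Measure nuclear and cytoplasmic intensity blind, treating each animal as one replicate.

If the shift holds, test export and protease inhibitors in cultured cells after oxygen-glucose deprivation and reoxygenation. Image the comparison protein here too, since selectivity may differ between insults and a protective inhibitor could simply prevent general leakage. If the band remains ambiguous, identify it by immunoprecipitation and mass spectrometry.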